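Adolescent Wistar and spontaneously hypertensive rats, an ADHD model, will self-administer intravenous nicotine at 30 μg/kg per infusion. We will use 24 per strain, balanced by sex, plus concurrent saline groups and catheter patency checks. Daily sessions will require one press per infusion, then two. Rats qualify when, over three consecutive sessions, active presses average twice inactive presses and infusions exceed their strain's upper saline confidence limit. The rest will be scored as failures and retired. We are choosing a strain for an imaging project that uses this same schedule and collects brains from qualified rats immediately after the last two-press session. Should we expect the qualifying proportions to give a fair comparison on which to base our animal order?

The inactive lever deserves a look first, because pressing it is not entirely meaningless to a rat. Spontaneously hypertensive rats are hyperactive and may press both levers more. A rat making 30 active and 10 inactive presses qualifies, but add 15 indiscriminate presses to each lever and the ratio falls from 3 to 1.8. The cutoff turns that modest shift into outright failure. This would matter if we were comparing how reinforcing nicotine is in each strain. However, we are buying rats that qualify on this schedule, and a rat that misses the ratio would supply no brain for imaging either.

Saline is not wholly unrewarded behaviour either, since pressing and any accompanying cues can sustain some responding. A livelier strain could therefore face a higher infusion threshold. Yet that is the appropriate hurdle for showing intake above its own background, and the concurrent saline groups supply it. Patency checks likewise keep us from mistaking blocked catheters for indifference to nicotine.

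We might also be retiring slow learners, or passing rats that would falter under heavier work requirements. Either could change the strain ranking in a longer experiment. Here the brains are collected immediately after the last two-press session, so later performance cannot affect our yield.

That leaves sampling error. With 24 rats and a qualifying rate near one half, the standard error is about 10 percentage points per strain and 14 for the difference. A small gap could easily reverse on repetition, but noise favours neither strain, and the closer the true rates are, the less a wrong choice costs us. A large gap, which would substantially change the order, should show.

Yes, we can be fairly confident that the qualifying proportions will give a fair comparison for this purchase. They measure the yield of usable animals under the schedule and at the endpoint that the imaging project will use, so we should go ahead as planned.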